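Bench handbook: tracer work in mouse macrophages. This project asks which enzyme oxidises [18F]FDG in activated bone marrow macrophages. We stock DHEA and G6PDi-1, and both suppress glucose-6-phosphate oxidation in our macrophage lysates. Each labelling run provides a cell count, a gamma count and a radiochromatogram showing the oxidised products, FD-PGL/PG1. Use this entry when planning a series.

Base the enzyme assignment on knockdowns. Both stocked drugs can increase uptake and FD-PGL/PG1, even where depleting G6PD removes most of that peak and depleting hexose-6-phosphate dehydrogenase (H6PD) leaves it almost intact. This guidance rests on limited cancer cell work, and findings vary between labs, so verify it in macrophages.

1. **Test both substrates.** Give lysates 0.6 mM NADP+ and 30 mM of either glucose-6-phosphate or FDG-6-phosphate, with and without drug, and follow absorbance at 340 nm. Inhibition with the natural substrate does not tell you which way the fluorinated one will respond.

2. **Compare the drugs in cells.** Add DHEA (100 µM), G6PDi-1 or vehicle an hour before the tracer or together with it. Label for one hour in 1 g/L glucose, since glucose-free medium may change the response.

3. **Deplete G6PD and H6PD in separate cultures.** Blot for both proteins to choose the labelling time, usually near 72 hours, and include a non-targeting control. Never skip this step because the drugs agree. Both may point the opposite way from the knockdown.

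4. **Extract and separate.** Use cold 3:1 methanol and buffered saline, then strong anion-exchange radio-HPLC with a phosphate gradient. Identify peaks against enzymatically prepared standards. Pool the lactone and acid, because the lactone hydrolyses by itself.

5. **Quantify.** Keep peaks at least five times background and divide each area by their sum. Multiply by uptake per cell, because a fraction alone hides changes in how much tracer was taken up.

6. **Assign the peak.** Name an enzyme only when its knockdown reduces FD-PGL/PG1. Examine FDG-1-phosphate as well, since an accompanying rise suggests a wider metabolic shift. Do not record a larger oxidised peak as drug failure or as faster native glucose flux.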